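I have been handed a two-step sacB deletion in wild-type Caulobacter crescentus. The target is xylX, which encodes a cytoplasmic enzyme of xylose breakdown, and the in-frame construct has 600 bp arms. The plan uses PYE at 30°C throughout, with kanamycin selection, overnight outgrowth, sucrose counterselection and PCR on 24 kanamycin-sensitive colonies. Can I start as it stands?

The usual worry is that lopsided homology will favour a return to wild type, but these arms are equal.

Less obviously, I am trusting an everyday growth medium to carry a mutant through its construction. Cells with altered defences can grow well once established and yet fail to survive being made. That happens with depletion strains for the glucan synthase OpgH, which should be built in M2G with inducer, probably because dilute PYE strains their envelopes during selection. Such a loss here would make a dispensable gene look essential.

For that, however, the mutation would have to affect the envelope or osmotic balance. Mine removes a step in using a sugar that cells don't need on PYE, and the parent has normal OpgH. There is no weakened defence for the medium to expose. I will pour the PYE plates and follow the plan unchanged.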